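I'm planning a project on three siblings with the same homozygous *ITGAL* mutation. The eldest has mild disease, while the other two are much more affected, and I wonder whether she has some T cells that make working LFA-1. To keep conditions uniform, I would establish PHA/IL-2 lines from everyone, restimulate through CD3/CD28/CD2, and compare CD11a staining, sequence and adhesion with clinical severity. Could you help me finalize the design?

A T cell line consists of the descendants of cells that multiplied in the flask, so it can differ from the blood it came from. Some patients have revertant memory T cells amounting to about 1–3% of PBMCs, yet lines prepared your way show no detectable LFA-1. Deficient cells expand normally with CD3/CD28. Revertants apparently fail to with CD3/CD28 or PHA, though this has not been examined systematically. Your siblings could therefore look identical even if only one carries revertants.

1. Make the family comparison on uncultured PBMCs. Put aside cells from each sibling and stain them together for CD11a, memory markers and T cell subsets, with a healthy control.
2. Sort any positive population straight into DNA extraction and sequence *ITGAL*. A restored allele or a compensating mutation establishes reversion. Expect little material to be left for adhesion tests.
3. Find out whether those cells can divide. Give unsorted PBMCs a division dye and five days of stimulation. Stain CD11a on a separate day-0 sample and at the end, so that the growing cells carry no bound antibody. Compare dye dilution and absolute counts between positives and negatives of the same CD4, CD8 or γδ subset. Division of the positives is your main readout, because naive cells gain memory markers on activation and skew memory-only comparisons. If they divide, sorting with feeder or cytokine support is worth an attempt, without any guarantee.
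4. For plentiful positive cells, correct a deficient line using CRISPR-Cas9 and a donor template. Around 20–30% should stain after four days. Sort, expand and confirm ICAM-1 adhesion and migration. We don't yet know how faithfully such cells represent natural revertants.

Three siblings can suggest a link with severity but cannot prove its cause. Build that comparison on sequence-confirmed revertant frequencies in uncultured blood.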